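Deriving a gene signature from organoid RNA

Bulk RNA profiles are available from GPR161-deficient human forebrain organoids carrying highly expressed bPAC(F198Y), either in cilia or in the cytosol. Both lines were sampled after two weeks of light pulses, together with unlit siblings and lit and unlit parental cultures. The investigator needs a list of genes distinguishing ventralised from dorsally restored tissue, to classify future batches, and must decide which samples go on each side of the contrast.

Keep the lit cytosolic samples out of the ventralised group. Sustained cAMP production can dorsalise this mutant from either compartment, so contrasting the two lit bPAC lines may compare two rescued tissues and cancel the genes being sought. Instead, calculate lit minus dark expression within each bPAC line, then subtract the parental response to light. Build the signature from changes the two lines share. Equal potency is not established, and the evidence is sparse, so confirm each group's identity by staining siblings for NKX2.1, NKX2.2 and PAX6.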